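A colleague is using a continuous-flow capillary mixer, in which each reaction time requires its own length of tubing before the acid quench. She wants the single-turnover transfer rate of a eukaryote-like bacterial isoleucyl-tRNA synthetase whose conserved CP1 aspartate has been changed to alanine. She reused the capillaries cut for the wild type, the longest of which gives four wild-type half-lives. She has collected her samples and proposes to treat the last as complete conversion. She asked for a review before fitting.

Transfer curves from this mutant can rise severalfold more slowly than wild-type curves, although the substitution is far from the synthetic site. At one third of the rate, her longest capillary reaches only about 60 percent completion, so normalising to it would inflate k. Slower transfer is established in just one orthologue, so she should check hers. She should collect samples at three and forty wild-type half-lives, take their background-corrected ratio f, and calculate k = −ln(1 − f)/t using the earlier time. She can then cut capillaries spanning 0.25 to 4 mutant half-lives.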